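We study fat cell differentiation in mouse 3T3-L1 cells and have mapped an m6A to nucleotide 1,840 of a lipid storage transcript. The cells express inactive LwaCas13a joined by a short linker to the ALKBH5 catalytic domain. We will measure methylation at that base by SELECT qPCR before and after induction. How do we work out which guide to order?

SELECT product rises when the adenosine loses its methyl group, which requires enzyme contact. The isolated domain binds RNA weakly, so contact probably depends on where its short tether holds it. ALKBH5's preference for single strands suggests binding alongside, yet this editor works with the base covered and can fail just 3 nt away. Offsets from other editors therefore do not transfer.

Take positions −14 to +13, here 1,826–1,853, check uniqueness, and order the reverse complement. The mechanism is unknown and the evidence thin, so compare two or three overlapping windows.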